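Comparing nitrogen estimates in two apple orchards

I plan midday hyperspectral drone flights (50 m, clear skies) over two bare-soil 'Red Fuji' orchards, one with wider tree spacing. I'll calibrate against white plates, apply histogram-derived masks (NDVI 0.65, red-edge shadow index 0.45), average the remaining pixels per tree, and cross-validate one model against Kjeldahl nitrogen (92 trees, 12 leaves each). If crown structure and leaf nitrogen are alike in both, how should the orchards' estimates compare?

Hyperspectral nitrogen estimates rely largely on chlorophyll-related features in the visible and red-edge regions. White plates put the flights on a common reflectance scale, and the masks restrict each tree's average to sunlit foliage. From 50 m, pixels are typically a few centimetres to roughly ten centimetres across, so each crown supplies hundreds to thousands of them.

Wider spacing exposes more soil and changes where shadows fall, which could matter if the thresholds let much of that background through. However, bare soil usually has an NDVI of roughly 0.1–0.25, compared with about 0.8 for healthy apple foliage, so a cutoff of 0.65 separates them comfortably. There is no green ground cover to pass as canopy, and midday flights limit shading between trees. Some mixed pixels at crown edges and gaps will survive, and some real leaves will be discarded, but with similar crowns those errors should be small and much the same in both orchards. The extra ground between the widely spaced trees is simply masked out, and averaging the retained pixels makes their number largely irrelevant.

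The two orchards should therefore give similar nitrogen estimates, with similar errors against the Kjeldahl values. Individual trees will scatter because of leaf sampling and model error, but spacing should produce no appreciable systematic offset, and one cross-validated model is reasonable for both.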